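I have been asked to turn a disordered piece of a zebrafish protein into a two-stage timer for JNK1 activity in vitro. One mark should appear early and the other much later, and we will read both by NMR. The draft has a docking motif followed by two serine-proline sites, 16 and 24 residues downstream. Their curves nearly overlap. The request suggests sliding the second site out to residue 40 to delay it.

The first thing I should do is change the late serine to threonine, keep its proline, and give both sites matching flanks. JNK1 favours serine, but a good flank can outweigh that preference, so I need to control both.

Sliding the site is appealing because a longer tether should lower its effective concentration. However, between about 13 and 43 residues downstream, spacing buys little delay. Putting it upstream would overshoot, since sites there react very slowly and may never finish.

I will assign peaks with single alanine mutants, fit each curve to p(t) = 1 − exp(−kt), and calculate r = k_fast/k_slow. When the early mark reaches 90%, the late one will stand at 1 − 0.1^(1/r). That is 68% for r = 2, a poor timer, and 21% for r = 10. I should record for about 3/k_slow to see it reach 95%.

These rules rest mostly on c-JUN, and other labs' results are mixed. I will therefore make the shifted construct as a control and measure r in both.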